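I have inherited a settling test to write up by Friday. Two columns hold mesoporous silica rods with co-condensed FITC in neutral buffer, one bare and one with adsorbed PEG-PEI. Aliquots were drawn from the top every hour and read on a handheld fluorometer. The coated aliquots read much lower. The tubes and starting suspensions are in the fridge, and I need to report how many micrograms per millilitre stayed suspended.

I cannot blame settling yet. Although positive charge suggests brighter fluorescein, PEG-PEI can make these particles around 5 to 20 times fainter. That estimate is tentative, so I will compare blank-subtracted signals at matched silica concentration.

For concentrations, I need the dye in a common environment. I will prepare standards from each starting suspension in the same buffer, then rock standards and aliquots overnight in NaOH at a final 1 M. After reading at 490 nm excitation and 520 nm emission, I will divide each blank-subtracted signal by its own formulation's slope.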